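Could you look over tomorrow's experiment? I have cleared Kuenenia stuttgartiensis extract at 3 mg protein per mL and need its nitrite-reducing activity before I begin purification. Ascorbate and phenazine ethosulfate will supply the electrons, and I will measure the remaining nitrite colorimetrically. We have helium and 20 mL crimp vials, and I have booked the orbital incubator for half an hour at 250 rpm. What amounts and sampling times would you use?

Cancel the orbital incubator and find a stationary one for the afternoon. Although agitation ought to help clear inhibitory NO, it has been found to depress activity in Kuenenia extract, so your starting value could come out too low. A thin liquid layer under a large headspace should release NO well enough.

1. Prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate.
2. Use 3 µL of extract per 0.3 mL reaction, giving 30 µg/mL. Set up replicates and enzyme-free blanks for every time point.
3. Start with 0.5 mM nitrite, seal under helium and leave the vials motionless in the dark at 30 °C.
4. Sample at zero, one, two and three hours. Half an hour would consume less than a tenth of the nitrite.
5. Divide the linear, blank-corrected consumption rate in µM/s by 0.03 mg/mL. Expect something near 0.7 nkat/mg.

The shaking effect is unexplained and not widely tested. If you want to check it, run shaken vials and blanks alongside, and switch only if their corrected rate is higher.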